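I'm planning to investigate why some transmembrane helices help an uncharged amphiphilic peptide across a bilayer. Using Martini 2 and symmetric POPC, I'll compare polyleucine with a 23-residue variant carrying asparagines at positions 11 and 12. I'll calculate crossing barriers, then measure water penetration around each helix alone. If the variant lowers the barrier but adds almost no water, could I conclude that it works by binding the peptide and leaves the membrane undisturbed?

You would be excluding a whole mechanism because one of its possible symptoms is absent. Where a symptom has requirements of its own, the mechanism can operate without ever showing it. In proximity labelling, a protein can sit right beside the tagging enzyme and remain almost unmarked, because it also has to be a good acceptor of the tag.

In your case, a disturbance registers only if water reaches it. Positions 11 and 12 lie at about the midplane, as far from water as they could be. You could therefore underestimate the disruption and credit binding with work done by the lipids' rearrangement. Groups have had mixed results here, so examine it in your own trajectories.

Central polar residues can lower the barrier by reducing tail density in a core that remains dry. From at least a microsecond per helix, average the number of tail beads within 2.0 nm laterally and 0.5 nm of the membrane centre. Subtract the variant's count from polyleucine's, and compare the difference with replica errors, as it may be only a few percent. A reproducible deficit would rule out an undisturbed membrane, though binding could still contribute. Report that count beside the water count before assigning a mechanism.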